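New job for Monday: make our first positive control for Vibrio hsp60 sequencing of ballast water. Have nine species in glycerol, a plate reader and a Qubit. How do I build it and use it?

Make an equal-genome DNA mix, allowing about three days.

1. Streak on marine agar on Monday, then grow single colonies overnight at 25 to 28 °C, using BSL-2 for pathogens.
2. Extract each separately and send hsp60 for Sanger sequencing to confirm identity.
3. Quantify by Qubit, since optical density compares species poorly.
4. Pool 20 ng per Mb of genome (100 ng for 5 Mb), dilute to 1 ng/µL and freeze single-use aliquots.
5. Run about 0.05 ng (10,000 genomes), freshly diluted, on every plate alongside extraction and PCR blanks.

Expect all nine, some severalfold below the nominal 11%, and keep that first profile as your baseline. V. vulnificus and V. cholerae may read about double, possibly through primer affinity and their second hsp60 copy. If so, report their ballast water shares as probable overestimates. Dropouts suggest primer mismatch, while extras suggest contamination or chimeras (count both copies as one species). To test extraction too, filter mixed cells in sterile seawater.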